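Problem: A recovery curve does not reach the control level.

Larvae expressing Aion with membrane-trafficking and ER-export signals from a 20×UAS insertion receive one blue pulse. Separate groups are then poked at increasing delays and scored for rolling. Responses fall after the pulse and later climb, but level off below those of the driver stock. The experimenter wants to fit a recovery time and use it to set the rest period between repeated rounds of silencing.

Likely cause: The plateau may be this line's ordinary level of response. Trafficking signals lower the expression an opsin needs, and with 20×UAS the animals can be impaired before any pulse. Forcing the fit towards the control level would mistake a standing defect for slow recovery. Rescaling to the line's own plateau would hide the defect and describe an abnormal circuit.

Remedy: Establish a normal baseline before fitting anything.

1. Score dark-reared, retinal-fed larvae that have never received activating light, alongside both parental controls and no-retinal siblings. The fall after blue light does not validate the line, since impaired animals can still be inhibited.

2. If they respond poorly, exclude light leaks during rearing, sorting and scoring. Slowly closing channels accumulate even under dim light.

3. If the deficit remains, move the same insert to a 5×UAS vector, such as pUAST-attB at attP2, and omit translational boosters as a precaution. This level can be sufficient for silencing. Repeat step 1, and raise expression only if the baseline is normal and inhibition is inadequate.

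4. With a line that passes, apply 460 nm at 0.08 mW/cm² for 30 seconds and rebuild the curve, using fresh animals for each delay. Continue beyond an hour. If the original line passed step 1, incomplete recovery is the next explanation to test.

5. Estimate the open fraction as exp(−t/τ), with τ near 15 minutes, but take the rest period from measured behaviour, which can lag well behind.

6. In separate larvae, confirm that an immediate reset with 595 nm at 7 mW/cm² largely restores rolling. If so, use it between rounds and check that responses return to the control level each time.

Limits: This defect is known from one opsin in one circuit. Dark conductance, stray light and cellular stress are all possible causes, and the vectors differ in more than UAS number. Comparing both at one landing site will show which suits your cells.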